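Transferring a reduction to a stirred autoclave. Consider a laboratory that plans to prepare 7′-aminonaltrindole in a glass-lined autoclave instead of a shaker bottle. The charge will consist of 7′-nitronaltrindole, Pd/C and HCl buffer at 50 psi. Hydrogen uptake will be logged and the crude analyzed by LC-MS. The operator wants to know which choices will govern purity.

The reagents deserve attention before the vessel. This mixture produces a monochlorinated amine byproduct, and it should be expected in an autoclave too. HCl is the probable chlorine source, though the mechanism is unresolved.

Raney nickel with 7.7 equivalents of hydrazine in ethanol gives clean amine in an hour at room temperature. It requires a vented flask under nitrogen, a hood for the toxic hydrazine, and catalyst kept wet against ignition. If the autoclave is essential, try Pd/C in acetic acid and check the crude for a 3:1 pair at m/z 464/466. Otherwise, choose nickel.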